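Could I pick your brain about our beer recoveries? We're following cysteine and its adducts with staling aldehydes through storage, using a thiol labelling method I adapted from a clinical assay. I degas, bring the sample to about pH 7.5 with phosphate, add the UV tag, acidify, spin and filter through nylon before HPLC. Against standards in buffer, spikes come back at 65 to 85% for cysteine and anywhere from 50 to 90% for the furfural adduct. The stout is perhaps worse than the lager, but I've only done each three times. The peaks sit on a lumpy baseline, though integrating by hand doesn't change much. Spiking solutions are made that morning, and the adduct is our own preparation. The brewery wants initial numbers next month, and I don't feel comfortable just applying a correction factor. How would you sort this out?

My best bet is that the adduct is coming apart during preparation, while cysteine is being lost to oxidation or incomplete labelling. The furfural adduct is reversible, and the tag can pull it apart by trapping cysteine. That also inflates free cysteine, so you're right to distrust a correction factor. I'd spend a week on these checks, in order.

1. Test the adduct alone. Label it in buffer and beer for 2, 5, 15 and 30 minutes. Rising tagged cysteine shows breakdown, so use the shortest time that fully labels cysteine. Check your solid by quantitative NMR and dissolve it just before use, since a morning is long enough for hydrolysis. If your tag is CMQT, check the wait after acidifying too. Leftover CMQT labels the related cysteine-pyridoxal phosphate adduct over hours in acid, probably as its ring opens. Yours may differ, so keep one acidified preparation at room temperature and inject it hourly and next day. If an adduct peak grows and levels off, run all samples and standards on that plateau.

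2. Measure the pH after adding phosphate, especially in stout, because beer is well buffered. Then try three times the tag, since sulfite and other components can consume it. Keep whichever change improves recovery.

3. Limit cysteine loss. Degas briefly and cold, add 1 to 2 mM EDTA, and add tag together with buffer. If TCEP restores a low spike, suspect oxidation to disulfides, but leave it out when measuring free cysteine.

4. Spike already labelled standard into finished beer extract, and compare filtered with spun-only portions. If nylon loses it, just centrifuge or use hydrophilic PTFE. If both read low, look at the separation, though your hand integration makes the baseline an unlikely culprit.

5. Validate with five replicates per beer, neat and diluted fivefold if sensitivity allows. Better recovery on dilution indicates a matrix effect, and three runs can't yet separate stout from lager. Aim for 80 to 120% recovery with an RSD below 10 to 15%.

For next month, report cysteine by standard addition in each beer, using an unspiked sample and three levels. That handles consistent losses but won't rescue an unstable adduct. If the adduct stays erratic, outsource direct LC-MS/MS without labelling, and mark both results provisional, since the cysteine figure may include some released during preparation.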